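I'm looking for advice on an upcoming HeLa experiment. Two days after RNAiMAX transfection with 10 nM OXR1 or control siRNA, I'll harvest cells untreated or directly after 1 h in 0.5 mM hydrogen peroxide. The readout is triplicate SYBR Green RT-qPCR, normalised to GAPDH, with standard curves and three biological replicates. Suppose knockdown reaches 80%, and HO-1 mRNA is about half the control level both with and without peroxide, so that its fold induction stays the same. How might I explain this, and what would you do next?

GAPDH normalisation works best in comparable, healthy cultures with intact RNA and steady reference expression. Peroxide-treated cells might seem unsuitable because GAPDH is readily oxidised, but that affects the enzyme, while its long-lived mRNA should change little in an hour. Explaining this result would require knockdown to double GAPDH mRNA even without peroxide. That is unlikely and would appear as a one-cycle shift at equal RNA input.

Two limits deserve follow-up. A single siRNA can cause a twofold off-target change despite good knockdown. Also, one hour captures only early HO-1 induction, so the later peak could behave differently.

The likeliest reading is that OXR1 supports the overall level of HO-1 mRNA, while the early proportional response to peroxide survives 80% depletion. For example, controls might rise from 1 to 4 and depleted cells from 0.5 to 2. Lower transcription with intact stress sensing, or faster mRNA decay, could explain this. Next, confirm it with a second siRNA or siRNA-resistant rescue and a second reference gene, then follow HO-1 mRNA and protein through roughly 2 to 8 hours of recovery. Measuring HO-1 pre-mRNA would help separate transcription from stability, and NQO1 and GCLM would show whether other NRF2 targets are affected.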